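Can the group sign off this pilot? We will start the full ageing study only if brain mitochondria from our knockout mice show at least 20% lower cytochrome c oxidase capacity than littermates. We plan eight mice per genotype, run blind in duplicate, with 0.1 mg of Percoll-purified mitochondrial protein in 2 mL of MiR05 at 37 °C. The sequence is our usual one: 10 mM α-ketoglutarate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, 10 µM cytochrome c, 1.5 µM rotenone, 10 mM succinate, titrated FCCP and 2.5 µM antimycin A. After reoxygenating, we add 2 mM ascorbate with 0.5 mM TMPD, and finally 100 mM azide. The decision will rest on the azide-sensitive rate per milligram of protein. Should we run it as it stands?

The decision rests on a subtraction, so I need the rate after azide to represent the chemical background before it. Ascorbate and TMPD autoxidize, and added cytochrome c increases that, but all three are present in both readings. Oxygen will be lower by the second reading, and autoxidation falls with it. That could slightly inflate the net rate, but the chamber has just been reoxygenated, the background is typically a modest fraction of the signal from purified mitochondria, and both genotypes get the same treatment. I see little scope there for creating or hiding a 20% deficit.

Could something left from the earlier steps weaken the inhibitor? Pyruvate and α-ketoglutarate are both present at 10 mM, and keto acids trap cyanide as cyanohydrins, which can let oxidase activity return in the supposed blank. But this protocol uses azide, which they do not trap that way, and 100 mM is ample. That dose also adds considerable salt, though I would expect any effect on the background to be shared by both genotypes.

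Next I wonder whether a defect elsewhere could masquerade as low oxidase capacity. TMPD feeds cytochrome c directly, and antimycin blocks complex III, so upstream differences are bypassed. FCCP removes limitation by phosphorylation, and added cytochrome c compensates for loss through damaged outer membranes. TMPD at 0.5 mM is not necessarily saturating, but it provides the same standard challenge to both groups.

That leaves the denominator. Percoll purification reduces the myelin and synaptosomal protein that could distort it, and nothing stated suggests the knockout fractionates differently. Activity per milligram of mitochondrial protein also matches the question being asked. Eight mice per genotype, measured blind with duplicates averaged per animal, is reasonable for a pilot: assuming 10% variation between mice, the difference has a standard error of about five percentage points.

I am confident that the assay measures what the decision needs, and I would sign it off as it stands.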